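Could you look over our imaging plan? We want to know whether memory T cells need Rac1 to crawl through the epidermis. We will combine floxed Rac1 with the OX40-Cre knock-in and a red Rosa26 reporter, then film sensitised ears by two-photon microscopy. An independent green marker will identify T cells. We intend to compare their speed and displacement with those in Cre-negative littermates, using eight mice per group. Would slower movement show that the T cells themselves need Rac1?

It would not show that by itself. OX40-Cre recombines a Rosa26 reporter in healthy epidermis and hair follicles, so expect red cells beyond your T cells and look for them in untreated ears. Rac1 may also be lost from the keratinocytes among which your cells crawl. Tracking only green cells will not separate a faulty T cell from faulty surroundings.

1. Sort keratinocytes, T cells and B cells from healthy carriers and Cre-negative littermates. Measure deleted and intact Rac1 by quantitative PCR, because alleles differ in how readily they recombine.
2. Take deletion in B cells or Cre-negative mice as a sign of a germline event. A deleted band from an ear punch is not enough.
3. If keratinocytes are recombined, start by trying mutant marrow in irradiated Cre-negative hosts. Include control marrow, and put wild-type marrow into mutants. Slowing that follows the donor implicates marrow-derived cells, though not necessarily T cells.

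Book the microscope for intact mice only if the non-T cells of the ear retain Rac1.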